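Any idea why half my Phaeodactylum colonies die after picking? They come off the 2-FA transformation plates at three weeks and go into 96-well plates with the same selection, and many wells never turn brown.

Most likely the dying half were never resistant. Unedited cells can persist on a crowded or ageing 2-FA plate, then die when they meet fresh drug in liquid. In order, I'd consider these causes:

- The colonies are escapes or mostly sensitive cells. Restreak on fresh 2-FA and move only those that regrow into liquid.
- The transfer is too harsh. A tiny inoculum struggles in liquid, where the same dose can act more strongly. Start a visible smear in 150 to 200 µL without drug, then reselect once it browns.
- The wells are drying or getting too much light, especially if failures cluster at the edges. Fill the outer wells with water, seal the plate and start at about 30 to 50 µmol photons/m²/s and 20 °C.

To tell which, resuspend a dozen colonies and split each between liquid with drug, liquid without it and a fresh 2-FA plate, including wild type. Growth only without drug means escapes. Growth on selective agar but not in selective liquid points to the dose, while failure in both liquids points to inoculum or conditions.

Allow two weeks before writing off a well, and keep an agar patch of every pick so you can go back and genotype it.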